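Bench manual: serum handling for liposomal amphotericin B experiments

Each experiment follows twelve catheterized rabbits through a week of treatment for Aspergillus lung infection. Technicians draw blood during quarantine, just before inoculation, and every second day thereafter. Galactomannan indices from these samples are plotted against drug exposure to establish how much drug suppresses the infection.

1. Assay quarantine serum before placing catheters. Uninfected rabbits can read persistently high, which makes their treatment response uninterpretable.
2. Resample animals above the preset cutoff, initially 0.5, and substitute reserves for confirmed positives. The frequency is uncertain, so let your first batch guide reserve numbers.
3. Repeat within a day before inoculation, and allocate no rabbit until its result has been read. A baseline left frozen until the end reveals the problem too late for substitution.
4. Freeze subsequent samples for blinded testing, because they do not affect eligibility.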